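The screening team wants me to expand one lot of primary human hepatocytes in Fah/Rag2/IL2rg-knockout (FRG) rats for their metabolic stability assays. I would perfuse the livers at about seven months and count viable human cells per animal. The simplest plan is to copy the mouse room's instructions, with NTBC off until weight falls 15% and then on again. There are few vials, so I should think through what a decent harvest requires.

Above all, it requires living rats. Withdrawal with rescue by weight loses most human-graft recipients inside five months, and roughly two thirds even at a 10% threshold. Weight may conceal the damage, judging from an apparent, never quantified mismatch with liver enzymes in moribund animals.

I should give retrorsine intraperitoneally at 30 mg/kg, then wait two weeks before transplanting 2.5 million cells intraportally. Halfway through that wait, I start the repeating water schedule: seven days at 0.2 mg/L NTBC, four at 5 mg/L.

Is that sure to work? No. It gets most recipients through five months, but that knowledge covers one FRG line, and the effects of the separate ingredients haven't been untangled. Even successful grafts make up only about 30% of the liver at seven months, so I'll need to enrich the human cells.

The vials stay frozen while a few untransplanted rats do two months of cycling, with daily weighing, ALT and AST after each phase, and humane rescue criteria. Early rescue means switching to five-day injury phases. If I see injury without it, I'll transplant.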